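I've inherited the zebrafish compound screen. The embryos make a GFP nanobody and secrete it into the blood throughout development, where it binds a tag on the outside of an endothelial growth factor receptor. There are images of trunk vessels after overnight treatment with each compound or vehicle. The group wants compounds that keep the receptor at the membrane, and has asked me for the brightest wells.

That ranking could discard our best hits. With no washout, internalized receptor keeps carrying nanobody inside, and I can't assume lysosomes erase it. At steady state, brightness is S(1 + kT), for surface signal S, internalization rate constant k and internal fluorescence lifetime T. If internal signal were triple the surface signal, stopping uptake would halve brightness even with surface receptor doubled.

First I'll sum punctate and diffuse GFP in vehicle embryos, checking puncta against endosome markers. If endosomes dominate, I'll shortlist dim vessels with few puncta, then verify secretion, expression and surface levels.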